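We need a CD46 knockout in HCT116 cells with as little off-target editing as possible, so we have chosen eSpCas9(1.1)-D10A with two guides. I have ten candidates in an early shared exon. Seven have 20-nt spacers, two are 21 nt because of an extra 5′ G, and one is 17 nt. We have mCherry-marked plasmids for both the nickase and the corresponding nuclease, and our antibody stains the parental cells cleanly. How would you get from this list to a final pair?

Most people would first test each guide with the nuclease and pair the winners, perhaps discarding the odd lengths beforehand. That can throw away the best pair. A guide that is weak with eSpCas9(1.1), including a 21-nt or 17-nt one, can work well with the matching nickase and a partner. Poor RuvC cutting may be irrelevant when only HNH is used, or a strong partner may compensate. The explanation remains open.

Make the pair screen your first experiment.

1. Map all ten guides and list every opposite-strand pair with outward-facing PAMs and spacing up to roughly 100 bp. Give each guide several partners if you can.
2. Transfect each pair with eSpCas9(1.1)-D10A on three independent occasions. Include a non-targeting control and each guide alone with nickase, holding total DNA constant. Lone nicks should cause little knockout, so do not rank guides from those wells.
3. Measure the mCherry-positive fraction around day 3 and the CD46-negative fraction around day 10.
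4. Score each well as (CD46-negative fraction − non-targeting background) / mCherry-positive fraction.
5. Rank the pairs, treating differences within replicate variation as ties. Remove a guide only when all its pairs are clearly beaten.
6. Repeat the leaders and sequence amplicons covering both nicks. Expect mainly deletions, which may bridge close nicks or cluster at one of two distant nicks.
7. Take the best reproducible pair, using predicted off-targets to break ties.

If nothing works well, compare ordinary D10A or Sniper-Cas9-D10A before redesigning spacers. Sniper is less specific than your chosen enzyme but handles truncated guides better.

The evidence covers only a few targets, so do not assume that every weak guide will recover or that two inactive guides will work together. Check whether your extra Gs match the genome, too. A mismatched G is less well supported, and the screen will show whether yours is usable.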